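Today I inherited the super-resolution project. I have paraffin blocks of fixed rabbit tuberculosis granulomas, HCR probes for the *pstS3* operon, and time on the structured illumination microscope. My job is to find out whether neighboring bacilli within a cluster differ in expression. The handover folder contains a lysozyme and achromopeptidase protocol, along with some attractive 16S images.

Sharper optics cannot show probes that never entered. This protocol barely touches capsule or mycolates, so I could see abundant rRNA yet mistake sealed cells for silent ones.

I need to digest inward with RNase inhibitor: amylase and pullulanase first, then SDS, proteinase K, achromopeptidase and brief HCl. I'll purify recombinant trehalose dimycolate hydrolase and lysin B to apply next (1 and 1.5 mg/mL respectively, 2 hours, 37°C). Then I'll add lysozyme, saving heat for last.

Success elsewhere varies, so I'll first test a known expressed mRNA under both protocols.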